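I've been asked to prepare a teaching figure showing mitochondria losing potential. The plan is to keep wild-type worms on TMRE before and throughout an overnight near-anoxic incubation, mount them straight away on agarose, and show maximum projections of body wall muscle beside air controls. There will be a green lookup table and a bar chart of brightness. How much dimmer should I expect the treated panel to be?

A projection keeps only the brightest value at each position. If a treatment adds small, strongly stained objects, those objects win that contest, whatever has happened to the structure I meant to show.

Severe hypoxia does add such objects. Mitochondrial proteins aggregate well before the cells die, and TMRE marks the aggregates, including in wild type. Nobody knows what it binds there or whether that staining needs a potential. So I can't promise a dimmer panel. It could look unchanged or even brighter, and the class would learn that mitochondria stay charged without oxygen.

I'll keep the stained aggregates out of the potential measurement and give them their own chart. For intensity I'll use single in-focus slices, subtract the background from matched unstained worms, and draw a mask that retains faint mitochondria. I'll cut out compact bright spots with a margin of about one resolution width, using identical settings for both groups, and plot each worm's remaining median relative to same-day controls. FCCP should collapse that signal, which I'll check. The projections will serve for counting puncta.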